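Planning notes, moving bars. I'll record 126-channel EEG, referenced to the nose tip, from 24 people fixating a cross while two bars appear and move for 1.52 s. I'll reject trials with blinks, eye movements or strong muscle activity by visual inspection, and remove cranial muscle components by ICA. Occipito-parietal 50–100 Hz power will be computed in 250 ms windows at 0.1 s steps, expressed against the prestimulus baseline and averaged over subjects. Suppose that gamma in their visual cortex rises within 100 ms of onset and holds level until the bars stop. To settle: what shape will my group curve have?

The cortical signal alone would give a step, smoothed by the 250 ms window into a ramp that levels off by roughly 200–250 ms. But is cortex the only source of 50–100 Hz power that changes at onset? Fixating people make around one or two microsaccades a second, each with a brief, broadband spike from the extraocular muscles. Most are too small to catch by visual inspection, and removing cranial muscle components won't reliably remove them. The nose tip picks up the spike, so that reference carries it into the occipito-parietal channels, where it can rival or exceed scalp gamma.

A constant microsaccade rate would be absorbed by the baseline. However, the rate typically falls around 100–150 ms after a visual onset, rebounds at roughly 200–400 ms, and then settles. That timing is similar across people, so averaging 24 subjects preserves it, and my windows will only blur it.

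I should therefore add eye tracking or radial EOG, remove the spike components explicitly, and compare the result with a Laplacian or beamformer estimate.

As planned, my curve is unlikely to be a clean step. I expect a weakened early rise or even a dip, a hump around 300 ms, and then a lower sustained level until the bars stop. The sizes are uncertain, but the dip and hump would come from the eyes, while cortical gamma stayed level.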